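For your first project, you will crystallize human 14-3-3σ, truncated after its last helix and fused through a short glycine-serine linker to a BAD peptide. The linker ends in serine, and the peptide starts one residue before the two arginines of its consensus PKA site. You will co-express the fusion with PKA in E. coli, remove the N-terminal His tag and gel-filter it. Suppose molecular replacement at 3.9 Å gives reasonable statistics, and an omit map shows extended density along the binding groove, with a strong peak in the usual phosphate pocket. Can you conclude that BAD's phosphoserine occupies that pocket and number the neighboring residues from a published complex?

Let's start with what the map can tell us. At 3.9 Å we can follow a backbone and see an electron-rich group, but most side chains will be uninformative. Good molecular replacement statistics mainly reflect the 14-3-3 helices, and omitting the peptide reduces model bias without revealing its sequence. Sulfate or phosphate from the buffer could supply the peak, although continuous density along the groove favors a bound phosphopeptide. So we need to ask whether the construct offers more than one.

The intended site should be Ser118, and if we recall the sequence correctly, the junction reads Gly-Ser-Leu-Arg-Arg-Met-Ser-Asp. That gives us two serines only five residues apart. BAD's has the upstream arginines that PKA prefers, so we expect it to be phosphorylated. The linker serine lacks them, but it is exposed, is followed by a hydrophobic residue that PKA favors, and spends hours with an overexpressed kinase. We cannot assume that it stays unmodified.

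Would it compete for the groove? A linker phosphoserine would place leucine at +1, against the groove's hydrophobic face, whereas the intended site would put aspartate there. Even a minor species could therefore bind well and be selected during crystallization. A short tether might keep it from reaching its own groove, but it could still reach a neighboring molecule in the lattice. Neither tag removal nor gel filtration would reliably separate these forms.

Both arrangements would give us extended density and a strong phosphate peak. If we copied the published numbering, we could misassign every residue by five positions and still refine acceptably at this resolution.

We can therefore report a probable phosphopeptide in the groove, but assigning it to BAD's serine carries a real risk of a register error. Before numbering it, we should change the linker serines to glycine or alanine, confirm by tandem mass spectrometry that the BAD serine is the phosphorylated residue, and see whether that construct reproduces the density.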